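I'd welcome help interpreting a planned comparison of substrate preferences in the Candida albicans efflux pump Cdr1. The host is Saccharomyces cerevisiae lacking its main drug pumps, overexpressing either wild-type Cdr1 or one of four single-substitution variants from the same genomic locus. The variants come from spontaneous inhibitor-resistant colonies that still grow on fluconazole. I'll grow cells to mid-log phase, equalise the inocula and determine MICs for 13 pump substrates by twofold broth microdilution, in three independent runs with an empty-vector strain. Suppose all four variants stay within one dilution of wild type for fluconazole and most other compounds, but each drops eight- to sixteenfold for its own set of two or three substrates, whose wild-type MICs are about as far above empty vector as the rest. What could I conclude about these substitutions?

In a pump-deficient host, the rise in MIC above empty vector reflects how much Cdr1 reaches the plasma membrane and how well it exports that compound. A variant with less surface pump could therefore look more susceptible, but it should lose resistance broadly, particularly across substrates that depend on the pump to a similar degree.

Your pattern does not fit that explanation. The affected compounds start with about the same resistance margin as the others, yet fall three or four dilutions while the rest stay within ordinary assay variation. Each variant also loses a different set, whereas reduced abundance should expose the same vulnerable compounds each time.

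You could conclude that these substitutions alter Cdr1's substrate specificity. Each leaves a functional pump, with essentially normal fluconazole resistance, while selectively impairing its handling of two or three compounds. The residues thus help determine which substrates are exported efficiently, although MICs alone cannot say whether they contact the drugs directly or influence the conformational changes that move them.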